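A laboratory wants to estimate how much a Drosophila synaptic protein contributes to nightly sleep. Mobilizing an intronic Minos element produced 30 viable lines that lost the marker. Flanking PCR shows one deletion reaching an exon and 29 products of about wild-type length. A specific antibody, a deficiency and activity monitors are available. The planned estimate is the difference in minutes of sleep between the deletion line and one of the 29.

The usual choice of control is any line with a normal band, but that band does not establish that the gene works.

Suppose, for illustration, that sleep equals b + kR, where R is the fraction of normal protein. The measured difference is then k(R_control − R_mutant). It equals the desired k only when the control has full protein and the mutant has none. PCR length constrains neither value well, because small or distant lesions can abolish protein despite complete excision and intact exons. If both lines lack protein, the gene appears irrelevant to sleep.

R must therefore be measured. Stain all 30 lines beside wild type and homozygous deficiency embryos, using the same embryonic tissue and checking that the deficiency signal disappears. In unsaturated images, tissue intensity minus local background gives S. Subtracting nonspecific signal and scaling gives R = (S_line − S_null)/(S_wildtype − S_null).

Confirm reduced lines by failure to complement the deficiency, then sequence the whole locus, including introns. Choose a control with normal staining and wild-type sleep. Only one allele documents this hazard, so check your own lines without assuming a frequency.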